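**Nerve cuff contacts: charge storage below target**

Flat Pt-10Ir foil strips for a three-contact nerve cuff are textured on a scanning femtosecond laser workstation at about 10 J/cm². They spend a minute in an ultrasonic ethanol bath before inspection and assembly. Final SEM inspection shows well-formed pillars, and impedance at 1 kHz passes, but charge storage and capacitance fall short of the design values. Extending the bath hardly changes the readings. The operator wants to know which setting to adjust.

**Likely cause.** Suspect the bath before retuning the laser. Its first minute can tear away parts of the texture up to 5–10 µm across while leaving convincing pillars. Steady readings with longer baths cannot exclude damage already done, and 1 kHz impedance barely distinguishes cleaning methods.

**Confirmation.** Image a fresh strip before the bath, then find the same pillars afterward and look for missing pieces.

**Remedy.** Replace the bath with a CO₂-snow jet. Expect comparable stability and generally better charge storage and capacitance, although spraying a finished texture still dislodges pieces up to 2–4 µm.

1. Clamp the foil and point the jet at the laser spot, about 30° to the stage.
2. Spray some strips after each segment is textured and others during lasing. Simultaneous spraying may do better at this fluence, despite smoothing one pillar flank and reducing effective fluence by roughly 16%. Measure the energy transmitted through the jet.
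3. Adjust distance and duration to the gentlest combination that removes redeposited nanoparticles. Measure feature loss in matched before-and-after views at about 1,000×, 5,000× and 20,000×. Use separate strips to assess simultaneous spraying.
4. Cycle at least three contacts per condition, including uncleaned ones, 45 times in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl).
5. Require much less surface change during cycling than the uncleaned contacts show. Compare images directly, since roughness reconstructed from 0° and 15° tilt pairs is unreliable at this depth. Gray patches may be dried saline.
6. Rank stable contacts by ∫|I|dt per cycle per geometric area and by Randles-fit capacitance per area.

**Cautions.** Skipping cleaning may meet the target, but partly through particles that later detach. The fragment sizes rest on limited imaging, and the penalty varies with fluence, so measure both on your foil. Gentler sonication and implanted durability are untested.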